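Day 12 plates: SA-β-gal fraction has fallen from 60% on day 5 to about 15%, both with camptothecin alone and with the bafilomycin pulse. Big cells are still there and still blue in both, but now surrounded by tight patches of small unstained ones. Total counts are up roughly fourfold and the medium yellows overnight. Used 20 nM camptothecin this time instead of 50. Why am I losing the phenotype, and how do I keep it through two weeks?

Your senescent cells are being overgrown. At 20 nM, some cells probably escaped lasting arrest and formed those patches. A fourfold rise in total cells takes 60% to 15% with no loss of blue cells at all. Both arms behave alike, so bafilomycin isn't the cause.

Go back to 50 nM with the same exposure time, ideally alongside 35 and 75 nM, and choose the lowest dose that gives flat counts through day 14 without heavy death. Use a fresh DMSO aliquot and keep seeding density consistent, at about 20 to 30% confluence. Camptothecin mainly hits cells in S phase and its active form hydrolyzes quickly in medium, so if patches persist, treat for three to four days with fresh drug daily, or add a second pulse around day 5.

Change the medium every two to three days, since crowding and exhaustion distort the stain. Report blue cells per well as well as percentages, and run a 24 hour EdU label on days 5, 9 and 14 to catch regrowth early.

If no tolerable dose holds, sort the large cells on day 5 and replate them, or maintain arrest with low-dose drug, accepting that continued exposure complicates interpretation. I'd restart rather than re-treat these plates, but count the patches first, as they tell you whether bafilomycin changed the escape frequency.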